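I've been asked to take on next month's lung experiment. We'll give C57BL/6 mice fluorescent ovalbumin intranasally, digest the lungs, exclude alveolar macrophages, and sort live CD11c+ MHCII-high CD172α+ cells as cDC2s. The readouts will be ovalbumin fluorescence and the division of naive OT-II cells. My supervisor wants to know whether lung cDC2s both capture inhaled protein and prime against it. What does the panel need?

The standard approach would be to treat that gate as one population, but averages can't tell me whether the cells that capture the protein are the ones that prime. In FLT3L marrow cultures, around half of the cDC2 gate can be CD115+ CX3CR1+ precursors, which outdo cDC2s at uptake while priming badly. They have high MHCII and Zbtb46, so neither would reassure me. This hasn't been established in tissues, which means I need to look at our lungs before choosing a gate.

I'll stain an untreated lung digest with CD115, CX3CR1 and CD83 added. That means 20 minutes of Fc block and 30 of antibody at 4°C, with a fluorescence-minus-one tube for each addition.

If I see hardly any double-positive cells, I'll make sure that the antibodies label fresh marrow monocytes and then leave the gate alone. If I see plenty, I'll sort double-positive, double-negative and unsplit cells and compare their ovalbumin signal, OT-II priming and survival. Should the double-positive cells capture well and prime poorly, my first choice for the main experiment will be the CD115− CX3CR1− fraction.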